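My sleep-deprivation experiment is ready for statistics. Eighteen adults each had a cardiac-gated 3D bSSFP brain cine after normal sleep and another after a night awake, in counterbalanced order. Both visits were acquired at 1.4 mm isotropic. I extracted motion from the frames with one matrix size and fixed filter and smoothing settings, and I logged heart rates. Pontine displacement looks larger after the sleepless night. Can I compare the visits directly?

Go ahead with an ordinary paired comparison. An increase from phase-based optical flow would raise concern about resolution if the larger values came from coarser voxels, particularly beyond about 1.8 mm, where mixing of tissue and fluid is suspected of creating apparent motion. Both of your visits were acquired at 1.4 mm, so voxel size cannot explain their difference. You need no cross-resolution calibration.

Define the same pontine region at both visits, excluding the basilar artery and anything else moving more than 1.5 voxels, which is 2.1 mm here. Extract the same summary each time, such as the regional mean of peak displacement. Subtract each person's rested value from their sleep-deprived value and plot the differences. If they are reasonably normal, report their mean with a 95% interval of ±2.11 × SD/√18.

As usual, view the raw movies for global flicker and check whether the differences follow changes in heart rate, since either can influence amplitude. Leave your processing settings as they are, and describe the outcome as a change in apparent displacement.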